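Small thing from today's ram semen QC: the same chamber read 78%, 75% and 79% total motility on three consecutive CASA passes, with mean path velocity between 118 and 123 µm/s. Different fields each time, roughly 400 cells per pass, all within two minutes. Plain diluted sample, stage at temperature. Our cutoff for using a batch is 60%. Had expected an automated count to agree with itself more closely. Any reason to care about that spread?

No, that spread is normal, and the batch passes comfortably. Each pass looks at different cells, so even a perfect counter would give slightly different answers.

1. With 400 cells at about 77% motility, sampling alone gives a standard deviation of roughly 2.1 percentage points per pass. Your three readings also have a standard deviation of 2.1, just as expected.

2. Pooling the roughly 1,200 cells gives 77%, with a 95% sampling interval of about 75 to 80%, far above your 60% cutoff.

3. The velocities span only about 4%, which is ordinary agreement between fields.

Record 77% total motility and a path velocity of about 120 µm/s, and use the batch. For future runs, expect most single passes to land within about four points of the true value. Halving that scatter takes four times as many cells, so extra fields are only worth the time when a batch reads within about five points of the cutoff.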